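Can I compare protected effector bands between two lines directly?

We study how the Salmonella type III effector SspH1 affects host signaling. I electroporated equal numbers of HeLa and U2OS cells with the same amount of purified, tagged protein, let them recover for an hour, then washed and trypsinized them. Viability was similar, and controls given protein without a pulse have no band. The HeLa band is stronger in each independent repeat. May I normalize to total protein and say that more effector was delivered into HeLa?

Yes, the standard analysis fits your experiment. The case that calls for more work is an infection, where one host line may engulf more bacteria than another despite binding the same number. Effector carried or secreted by those bacteria survives trypsin and can be mistaken for protein injected from the surface. You supplied purified protein, so there are no bacteria to internalize and none to count. Your blank unpulsed controls also show that surface sticking and spontaneous uptake contribute no detectable signal.

Make sure the bands fall within the detector's linear range, subtract local background, and divide each by the total protein stain for its lane. Work out the HeLa-to-U2OS ratio within each repeat, then show the individual ratios with a summary and confidence interval.

You can report that HeLa contained more delivered SspH1 per unit of cell protein one hour after electroporation. Give the pulse settings and recovery time in the legend, since the comparison applies to those conditions, and carry on with your signaling measurements.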